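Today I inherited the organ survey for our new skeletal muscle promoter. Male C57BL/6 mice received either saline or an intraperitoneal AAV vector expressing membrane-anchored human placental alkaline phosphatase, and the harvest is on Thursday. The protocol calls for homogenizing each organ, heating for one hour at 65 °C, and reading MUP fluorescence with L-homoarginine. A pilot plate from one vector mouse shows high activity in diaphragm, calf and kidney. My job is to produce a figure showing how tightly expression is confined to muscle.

That kidney well is probably showing me the mouse's own enzyme. It is tempting to label everything left after heat and homoarginine as reporter, but kidney can stay highly active with no vector at all. If I plot the raw values, I could make a good promoter look leaky. The observation rests on few animals, and I have no reported magnitude to work from, so I must measure it here.

Two things have to happen on Thursday. I need every organ from several saline mice, especially the kidneys, processed together with the vector samples. Neither an empty well nor another tissue will tell me the renal baseline. I also need to fix a piece of each organ before the rest goes into the homogenizer, and I will freeze a little for RNA.

Each plate gets a placental phosphatase standard curve so that I can turn slopes into enzyme per milligram of protein. The figure will show vector mean minus saline mean for each organ, with confidence intervals. I should remember that noisy kidney background could mask a little real expression.

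I will stain the fixed pieces whole and as sections, next to saline tissue and a known positive specimen.

I am setting my rules now. If both sets of kidneys are similarly high and the stain is negative, I exclude kidney as background and say why in the legend. I call it expression only if it exceeds saline and either staining or reporter mRNA agrees. If the controls fail, I label it unresolved. A signal in any organ with a low saline baseline still counts, however inconvenient.

For liver and other negative organs, I will run vector genome qPCR, since the promoter earns credit for silence only where genomes are present. The caption will restrict the claim to our capsid and dose, given intraperitoneally.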